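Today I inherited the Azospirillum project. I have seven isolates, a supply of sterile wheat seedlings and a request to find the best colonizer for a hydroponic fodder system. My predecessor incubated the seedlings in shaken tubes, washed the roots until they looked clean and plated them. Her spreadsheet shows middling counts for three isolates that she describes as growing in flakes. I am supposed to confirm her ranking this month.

"Until they looked clean" bothers me. If the flaky isolates build bulky biofilms, most of their cells could have gone out with the wash, and they probably got the most washing too. Repeating her procedure would repeat that bias. Loose aggregates might even help seed neighboring roots, so above all I need to measure movement to a new plant.

I will colonize two sets of at least six matched seedlings per isolate for 48 hours, plus some for photography. Each gets two slow dips in fresh medium, whatever is still clinging afterward. I will photograph the spares in their tubes and again once dipped.

The first set gives me direct counts. From the second, I will put each whole seedling into fresh medium with a sterile one, noting which is which and adding no other bacteria. After 48 hours at about 90 rpm, I will dip and harvest the new root.

For both harvests, I will measure root length and vortex each root with glass sand in 1 mL of saline for five minutes. I must look under the microscope, since surviving clumps or chains would lower the counts. Then I will plate dilutions and work out CFU/mm as colonies × dilution factor × suspension volume ÷ (plated volume × root length in mm).

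That gives me two rankings by mean log CFU/mm. Agreement settles the choice. If they disagree and the photographs show substantial stripping, I will read the direct counts as lower bounds and lean on the transfer result, remembering that it blends donor load, dispersal, attachment and growth, and also loses cells to rinsing.

The evidence comes from one Bacillus lineage selected for moving between hydroponic roots, so I cannot assume Azospirillum behaves alike. If my photographs show little loss, direct counts may do. Any claim about soil or growth benefits would need pots.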